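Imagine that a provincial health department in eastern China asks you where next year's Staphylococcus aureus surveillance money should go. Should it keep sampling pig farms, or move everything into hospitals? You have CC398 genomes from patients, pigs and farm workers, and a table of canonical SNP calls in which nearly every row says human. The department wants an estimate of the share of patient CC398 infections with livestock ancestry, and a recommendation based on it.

Now, your estimate can only be as good as those labels, and all that "human" means in that table is "outside the classic livestock lineage of Europe and North America". China has had its own animal-adapted clade for decades. It includes pig MRSA, and it types as human. Add up the rows as they stand, and you could end farm surveillance because you had counted farm strains as human ones. Cutting a tree in two repeats the mistake.

So relabel before you count. Above all, get regional animal genomes into the analysis, including methicillin-susceptible ones, because most of this clade is susceptible. Add your workers, your patients and international references, mask recombination, and build a core-genome tree. Let the SNPs point out the classic clade, and ask nothing more of them.

Next, write host, SCCmec, resistance genes, scn, chp and sak beside every tip. You are looking for three supported groups. Livestock SNPs, usually with tet(M), identify classic livestock. Human SNPs among animal isolates, without a complete immune evasion cluster, identify regional livestock. There you expect tet(L), often alongside erm(B) and aac(6')-aph(2''). Human SNPs among human isolates, generally with immune evasion genes, identify the human-associated group. Anything else stays unresolved.

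Then check your markers against local farm and hospital collections from the same years. A useful gene reaches at least 70% of isolates and of sequence types in one setting, and stays below 30% of both in the other. Counting sequence types limits the influence of one clone, although CC9 may still shape your farm markers. Make sure hosts and genes agree across each clade, and never trust one gene alone.

Finally, add the patient isolates in both livestock clades and divide by all patient CC398 isolates, reporting the unresolved share separately. Base your advice on that figure, with two cautions. Ancestry does not prove that a patient had animal contact. And farm CC398 MRSA remain thinly sampled, so only local sampling can show which clade dominates these herds.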